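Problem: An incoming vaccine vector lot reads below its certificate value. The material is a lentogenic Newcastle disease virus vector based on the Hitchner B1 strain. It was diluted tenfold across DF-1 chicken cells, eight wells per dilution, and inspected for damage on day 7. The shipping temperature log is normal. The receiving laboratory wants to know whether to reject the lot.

Likely cause: The cells may be infected without showing it. With the related LaSota vectors, DF-1 can look untouched and HEK293 may show only scattered rounding. Each overlooked well lowers the titer by about 25%.

Remedy: Repeat the titration on adherent Vero cells before rejecting anything.

1. Seed 15,000 cells per well in 100 µL of serum-free VP-SFM with glutamine.
2. Next day, replace the medium with 100 µL of each dilution containing 1 µg/mL TPCK-trypsin. Include trypsin in the mocks.
3. Incubate at 37°C. On days 4 and 7, score aggregates of rounded cells or monolayer disruption absent from mocks.
4. For this layout, log10(TCID50/mL) = x + S + 0.5. Here x is the log10 reciprocal of the last fully positive dilution, and S sums the positive fractions from that dilution onward, inclusive.

Caution: This advice rests on limited LaSota experience and may not transfer to B1. Compare cells and media on triplicate plates, choosing clear, early damage, the highest titer and healthy mocks. Use the vaccine itself, because a GFP version can make unsuitable cells look adequate.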